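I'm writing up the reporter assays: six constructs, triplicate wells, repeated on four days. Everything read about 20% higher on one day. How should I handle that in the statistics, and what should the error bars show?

Keep the high day and treat day as a blocking factor. A shift shared by every construct is ordinary between-run variation, and your design handles it well.

Subtract background, normalize to OD or your internal control as appropriate, and average each triplicate. That gives one value per construct per day, so n is 4. Log-transform those 24 values, which turns a proportional shift into an additive one, then fit an ANOVA with construct and day as factors and no interaction. Repeated-measures ANOVA matched by day, assuming sphericity, is equivalent. Follow with Dunnett's test for comparisons against one control, or Tukey's for all pairs. If any values are missing, use a mixed model with day as a random effect.

For the figure, I'd plot fold change over your reference construct, showing the four daily points, their geometric mean and the back-transformed 95% confidence interval from the model. Run the tests on the log values before dividing by the reference, since a control fixed at 1 has no variance. If absolute signal matters, plot the daily means colored by day with mean and SD, noting that those bars include the day effect.

State in the legend what the bars show and that there were four independent experiments, each in technical triplicate. Also check that the brightest wells didn't saturate on the high day.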